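"No change, so no regulation." That is the tempting verdict when you extract a protein complex and find its subunits still together after activating the enzyme Akt. But Akt seems to hold only a sliver of those complexes, and even drastic remodelling there vanishes among the rest.

Or take the illusion in which a brushed rubber hand becomes an extra hand of your own. Using a left hand beside your right lowers ownership, probably with little effect on feeling touch in both. Average the answers, and the drop fades. Both measurements spread a concentrated effect across things that don't share it.

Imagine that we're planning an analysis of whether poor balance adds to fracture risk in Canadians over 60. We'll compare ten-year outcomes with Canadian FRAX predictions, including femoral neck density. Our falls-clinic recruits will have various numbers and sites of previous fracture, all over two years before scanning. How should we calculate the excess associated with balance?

Start with the baseline. FRAX spreads one prior-fracture effect over everybody who answers yes. People with vertebral or multiple fractures are our sliver of complexes, our ownership item, and their predictions come out too low. If they also have worse balance, we'll credit balance with risk that their histories already explained.

So correct the baseline first, with factors that come from registry follow-up. Multiply major osteoporotic probability by 1.3 for a clinical vertebral fracture or at least two qualifying fractures, only once if both apply. Multiply hip probability by 1.7 for at least two. Don't adjust a lone hip fracture. Then compare observed with adjusted risk across balance groups, keeping the unadjusted values for a sensitivity analysis, since the hip factor is imprecise.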